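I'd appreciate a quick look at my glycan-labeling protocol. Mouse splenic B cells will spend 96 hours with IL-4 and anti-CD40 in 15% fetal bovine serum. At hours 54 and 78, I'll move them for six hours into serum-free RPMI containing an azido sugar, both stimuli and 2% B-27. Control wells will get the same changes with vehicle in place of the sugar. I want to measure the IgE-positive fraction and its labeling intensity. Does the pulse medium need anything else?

Your pulse medium already has what it needs.

A schedule like this causes trouble when the cells leave serum and nothing replaces its glucocorticoid activity. In mouse splenic B cells stimulated this way, two unsupplemented 6-hour gaps reduce the IgE-positive fraction, although IgG1 looks almost normal. Your recipe includes 2% B-27, which contains corticosterone and fully sustains IgE switching through such gaps.

There is therefore no reason to add separate corticosterone or dexamethasone. Those are the alternatives, at 100 ng/mL, for steps that cannot accept the protein in B-27. Extra steroid also has effects of its own, and in serum-containing cultures it pushes IgE above the usual level.

Your controls are suitable too, since they share the washes and the pulse medium and differ only in the sugar. Keep B-27 and both stimuli in each pulse, wash the cells back into serum medium afterward, and stain at 96 hours. Go ahead with the protocol as written.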